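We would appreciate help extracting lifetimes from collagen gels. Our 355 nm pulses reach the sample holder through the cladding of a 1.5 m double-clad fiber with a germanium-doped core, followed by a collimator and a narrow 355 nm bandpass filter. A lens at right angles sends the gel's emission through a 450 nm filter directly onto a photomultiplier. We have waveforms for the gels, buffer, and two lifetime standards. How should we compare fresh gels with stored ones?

A conventional analysis will serve you well. This type of fiber causes trouble when it also carries emission back to the detector, because fluorescence from its launch end arrives ahead of the sample's and drags the centroid earlier. Your detector views the gel directly, and the bandpass filter removes fiber fluorescence from the outgoing beam. You therefore have no early burst to gate away and no reason to change the fiber length.

1. Inspect the buffer trace for stray light, and make sure the brightest gel does not saturate the detector.
2. Zero each waveform using its level before the laser fires.
3. Find the intensity-weighted mean time over the entire pulse, allowing five to seven lifetimes for the tail.
4. Subtract the first standard's known lifetime from its mean time to get the instrument delay.
5. Subtract that delay from every other mean time to get lifetimes, confirming that the second standard comes out correctly.

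Then compare fresh and stored samples, treating independently prepared gels as your replicates.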